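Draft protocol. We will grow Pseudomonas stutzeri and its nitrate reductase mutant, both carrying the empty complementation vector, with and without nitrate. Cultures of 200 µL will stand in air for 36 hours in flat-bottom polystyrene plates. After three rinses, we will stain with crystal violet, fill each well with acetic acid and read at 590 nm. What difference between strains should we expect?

Comments. Your last step merges growth from two habitats. Whenever a score includes something that ignores the treatment, the effect shrinks. In a body illusion where a real and a rubber hand are brushed together, a wrong-sided rubber hand weakens the sense of owning it, while touch is still felt on both. Averaging those ratings can erase the finding.

Here nitrate should matter most on the oxygen-starved floor, while the air–liquid ring may contribute stain regardless. I would expect an understated difference, possibly none, making the reductase seem dispensable.

In Shewanella, biofilm driven by anaerobic respiration can form mainly on the bottom, and an empty vector can enlarge the ring enough to conceal a doubling. For your species that is only a suspicion, so check it:

1. Add plasmid-free parent and mutant, each with and without nitrate, to expose any shift caused by the vector or its selection.
2. Photograph stained, dried wells from the side and underneath before adding acid.
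3. Score ring and bottom separately, naming the bottom as your primary outcome beforehand.
4. If rings dominate or differ between strains, quantify the bottom from the images.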